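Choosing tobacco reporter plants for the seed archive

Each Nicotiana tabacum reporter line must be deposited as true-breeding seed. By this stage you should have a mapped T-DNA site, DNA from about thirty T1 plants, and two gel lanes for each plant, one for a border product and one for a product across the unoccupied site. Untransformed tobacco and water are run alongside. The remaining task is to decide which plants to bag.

The customary rule scores two bands as hemizygous, but tobacco is allotetraploid. In a homozygote, primers deprived of their intact target may amplify the other subgenome at the same size, even when both controls look perfect.

1. Align the related copies, because you need internal differences to identify the product.
2. Test both borders, since a failure may hint at an irregular insertion.
3. Count border-only plants. They should make up about a third of carriers, so their absence makes two-band calls provisional.
4. Sequence the unoccupied-site band from the two-band plants themselves. This step matters most, because target bases support hemizygosity and consistent homeolog bases reveal probable homozygotes. Omit it if a confirmed homozygote already gives no such band.
5. Replace off-target primers with ones having more 3' mismatches to the homeolog. Only the suspected homozygotes should lose the band. Keep one as a control.
6. Choose another event if reads are on target and homozygotes stay absent, because the insertion may be abnormal, although the cause is unproven.
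7. Before depositing, border-test sixteen unselected selfed offspring, since a normal hemizygote yields a negative 99% of the time.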